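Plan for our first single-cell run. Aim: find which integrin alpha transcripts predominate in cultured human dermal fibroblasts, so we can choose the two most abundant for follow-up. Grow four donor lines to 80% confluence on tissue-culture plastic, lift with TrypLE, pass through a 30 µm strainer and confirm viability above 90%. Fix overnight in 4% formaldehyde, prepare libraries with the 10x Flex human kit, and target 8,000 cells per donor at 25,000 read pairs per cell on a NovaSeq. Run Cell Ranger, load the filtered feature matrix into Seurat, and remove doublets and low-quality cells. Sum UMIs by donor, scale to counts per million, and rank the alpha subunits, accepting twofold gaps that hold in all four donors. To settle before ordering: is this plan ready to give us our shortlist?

We want to rank different genes within the same cells, so we need a count to mean roughly the same thing for every integrin.

Most of the preparation raises little concern. TrypLE can clip surface proteins, but a brief lift should barely change their transcripts. Overnight formaldehyde fixation is compatible with Flex. Growth on plastic influences integrin expression, but cultured fibroblasts are our stated subject. Depth is also ample, since roughly 200 million read pairs per donor will measure abundant transcripts precisely once we sum the cells.

The difficulty is what Flex counts. It detects probe pairs that hybridize to RNA and are ligated, so a UMI represents a successful probe event. The yield per transcript depends on how many pairs target that gene, their binding and ligation efficiency, and the accessibility of their sites in fixed RNA. Those factors largely cancel when we compare one gene between samples. They do not cancel when we compare ITGA5 with ITGAV or ITGA11, and they could plausibly create or reverse a twofold gap.

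Would our safeguards catch that? Counts per million divides every gene in a donor by the same number, leaving the ranking unchanged. All four donors receive the same probes, so a biased order could reproduce beautifully. Dividing by probe number would correct only part of the problem. In addition, genes without retained probes are absent from the filtered matrix, so a missing subunit would not necessarily be unexpressed.

I am fairly confident the plan risks giving us a consistent but wrong shortlist, so I would make one change before ordering. We should replace Flex with ordinary bulk RNA sequencing of unfixed cells from the same four lines, ranking by length-corrected transcripts per million and keeping our twofold rule. It has some sequence bias too, but averages across whole transcripts and costs less. Since we intended to pool each donor's cells anyway, we lose nothing this question needs.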